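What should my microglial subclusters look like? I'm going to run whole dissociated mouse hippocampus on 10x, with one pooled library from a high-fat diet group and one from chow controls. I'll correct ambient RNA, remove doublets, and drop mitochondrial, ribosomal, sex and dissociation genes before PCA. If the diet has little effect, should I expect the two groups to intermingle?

Best answer: They may, but don't count on it, because each of your groups also has its own technical history. Whatever happens to a sample during preparation reaches all its cells together. Once you zoom in on a single cell type, the large biological differences disappear, and a small shared offset can steer the analysis. So even unresponsive microglia could form a "high-fat" island and a "chow" island, exaggerating the diet's effect.

Two genes to know about are Cmss1 and Cdk8. Both are protein-coding and pass your filters, yet they can be elevated throughout one mouse library, even after ambient correction. The evidence is observational and not every dataset is affected, but leaving them out of PCA costs little. Strike them from the variable features along with Gm42418 and Malat1, keeping their counts.

Your other hippocampal cells can expose further offenders. Compare libraries separately in microglia, astrocytes, oligodendrocytes and endothelium. Exclude genes that change over twofold in the same direction in all of them, unless they form a coherent program. Then cluster both ways, and distrust any island that vanishes with the exclusions.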